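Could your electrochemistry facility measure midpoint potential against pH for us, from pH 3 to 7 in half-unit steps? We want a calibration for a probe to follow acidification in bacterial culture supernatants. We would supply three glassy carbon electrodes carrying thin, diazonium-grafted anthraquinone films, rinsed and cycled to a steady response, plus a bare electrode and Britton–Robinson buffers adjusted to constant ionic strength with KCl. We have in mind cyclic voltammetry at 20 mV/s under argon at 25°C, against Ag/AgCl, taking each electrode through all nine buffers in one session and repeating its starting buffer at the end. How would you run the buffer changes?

At each change, the film leaves one buffer wearing a drop of it, spends a few seconds in air, and enters the next. An adsorbed quinone might gradually wash away over ten immersions, but yours is covalently attached and has already been cycled to shed loose material. It also travels in its oxidized form, which is stable in air. The clinging drop is tiny compared with a cell of buffer only a few pH units away at most, and an ordinary rinse removes it.

Once immersed, the quinone has to sense the new pH. A thick layer could lag behind the solution, but a thin one should equilibrate while the argon blanket is being restored. On reduction, each molecule takes up about two protons, which could make the surface alkaline in an unbuffered solution. Here there is very little quinone, the sweep is slow, and phosphate and acetate supply protons across the range. Stopping at pH 7 also keeps the film clear of alkaline conditions, while constant ionic strength limits changes at the reference junction.

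What the film does encounter after a transfer is oxygen, both dissolved in the fresh buffer and admitted when the cell opens. Reduced anthraquinone passes electrons to oxygen, enlarging the cathodic wave and diminishing the return. Your argon deals with this, and bubbling the next buffer while the current one is being measured avoids most of the waiting. Any cumulative drift over the session will appear in the repeated starting buffer, and the bare electrode will show background features, so neither calls for another control.

We would run it as you propose, stepping each electrode from pH 3 to 7 and then returning to 3. At each change we would rinse the electrodes with the incoming buffer, move them into a fresh, deaerated portion, and record under an argon blanket once successive cycles overlap, taking the midpoint as the mean of the two peak potentials.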